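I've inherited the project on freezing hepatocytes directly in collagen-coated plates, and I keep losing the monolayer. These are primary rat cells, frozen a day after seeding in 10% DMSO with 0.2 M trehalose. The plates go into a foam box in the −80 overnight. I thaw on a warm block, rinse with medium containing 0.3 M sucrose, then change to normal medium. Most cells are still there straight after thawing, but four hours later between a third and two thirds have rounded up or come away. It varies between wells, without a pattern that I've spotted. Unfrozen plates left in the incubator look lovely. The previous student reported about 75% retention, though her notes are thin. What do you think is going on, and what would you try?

I suspect uncontrolled ice nucleation. Small wells supercool and freeze at random temperatures, and those that freeze late form intracellular ice, which spreads between coupled hepatocytes. That would explain both the scatter and the delayed loss. Equilibrate the plate at about −5 to −7 °C, seed each well with a nitrogen-chilled needle, hold for ten minutes, then cool at about 1 °C per minute. Check the rate with a thermocouple in a spare well.

Slow, uneven thawing is next, because most plate bottoms sit clear of a flat block. Freeze in just enough liquid to cover the cells, and thaw with the base of the sealed plate in a 37 °C bath until the ice has barely gone. Third is washout injury, so try dilution to 5%, 2.5% and zero DMSO with sucrose present, three minutes each, pipetting down the wall.

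To separate these, seed half the wells on one plate and compare both washouts within each half. Give an unfrozen plate the same solutions, since your incubator controls don't test those. Losses there implicate exposure or washout, while better, tighter retention in seeded wells confirms nucleation. Count the same fields before freezing and at 4 and 24 hours.

If live cells still peel away, try collagen gel with an overlay. Ask the previous student when she scored her 75%, too, because an immediate count could match yours.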